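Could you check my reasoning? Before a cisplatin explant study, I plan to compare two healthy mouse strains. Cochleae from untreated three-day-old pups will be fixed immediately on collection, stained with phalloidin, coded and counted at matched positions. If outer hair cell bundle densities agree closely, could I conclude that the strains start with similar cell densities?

Observer bias is the familiar objection, and your coding answers it. You are also letting a part speak for the whole, which is risky once the two have had a chance to separate. Antibody straying between capture particles, for example, gets attributed to cells that secreted none.

In the cochlea, separation takes an injury and time for it to act. Two days in cisplatin leaves some bundles without bodies and inflates survival counts. Your tissue will be fixed healthy, with neither drug exposure nor time in culture, so each bundle represents a cell.

Yes, you could conclude that for the regions sampled. Count bundles per unit length as planned, and report the strain difference with its confidence interval.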